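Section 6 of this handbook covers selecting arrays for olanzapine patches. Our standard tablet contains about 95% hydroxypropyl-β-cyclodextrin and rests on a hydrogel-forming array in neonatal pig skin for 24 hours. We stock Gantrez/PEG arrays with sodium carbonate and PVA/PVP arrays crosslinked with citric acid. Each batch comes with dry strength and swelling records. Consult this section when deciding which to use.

1. Begin with PVA/PVP, because cyclodextrin-rich tablets can make even mechanically sound Gantrez/PEG arrays leave tips in skin.
2. Apply the array with its actual tablet for all 24 hours, because dry tests miss this weakness and the supporting evidence is sparse.
3. Include a control with glucose in place of cyclodextrin, to distinguish excipient damage from swelling or peeling damage.
4. Inspect needles and skin under magnification before wiping, which could remove fragments. Log the percentage of tips missing per array.
5. Accept only pairings that withdraw intact, since good delivery cannot excuse retained polymer.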